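Picture a cloudy mountainside that one satellite map calls forest and another calls cropland. Merge the maps and every category scores low, so a species living there seems to dislike them all. Mapping uncertainty has passed for habitat preference.

Now picture a lentil protein gel, thickened with calcium and set by heat. It squashes easily, and you blame its protein network, although trapped air is probably responsible. Each measurement answers to two things and is named after one.

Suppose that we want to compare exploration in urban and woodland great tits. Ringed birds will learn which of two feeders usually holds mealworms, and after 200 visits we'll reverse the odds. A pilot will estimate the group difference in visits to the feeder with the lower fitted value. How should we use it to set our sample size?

That difference could also have two ingredients, and a sample-size calculation inherits both. Habit is our cloud or trapped air. If one population is more habitual, we might size the study to detect that, and then announce exploration.

Remember that after reversal, the lower-valued feeder is usually yesterday's favourite. Habit can outlive value relearning by dozens of choices, so scoring later won't separate them. Fit the pilot with both values and a slow trace of past choices. Then simulate populations differing only in habit, and only in randomness, on our schedule. Choose enough birds to detect a worthwhile randomness difference without mistaking habit for it. If no feasible number manages that, consider adding a third feeder.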